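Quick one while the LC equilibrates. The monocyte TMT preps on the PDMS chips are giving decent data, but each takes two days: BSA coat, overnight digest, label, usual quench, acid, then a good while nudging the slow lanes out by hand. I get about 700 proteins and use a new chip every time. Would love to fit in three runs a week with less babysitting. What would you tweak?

I'd change the quench first, assuming it's hydroxylamine. In PDMS, following it with formic acid can produce bubbles and darken channels, and trapped bubbles are the likeliest reason for those slow lanes. Look just after adding acid to check.

1. Quench with 200 mM Tris, pH 8, to about 50 mM final, shaking for an hour since mixing on chip is slow. If bubbles persist, push the quenched samples out, rinse once and acidify the pool in a low-bind vial, or replace any TEAB with 50 mM HEPES, pH 8.5. Desalt afterward.
2. Cut the digest to 2 to 3 hours at 37 °C with trypsin/Lys-C at 10 to 20 ng/µL, keeping the chip humidified. With an hour each for labeling and quenching, that should fit into one day.
3. Prepare the week's three chips together and store them coated, wet and sealed at 4 °C. Keep using a new one each run, since cleaning costs time and risks carryover.
4. Replace the BSA now too, since its peptides consume tag and instrument time. Coat with 0.01% dodecyl maltoside for an hour, then rinse and dry before use.

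Run one split sample against the current protocol, looking for at least 700 proteins, similar missed cleavages and labeling above 95%. If the short digest falls behind, keep it overnight and start chips on three consecutive afternoons. Lanes that still drag probably hold debris or DNA, so try a little Benzonase with 1 to 2 mM magnesium before digestion.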